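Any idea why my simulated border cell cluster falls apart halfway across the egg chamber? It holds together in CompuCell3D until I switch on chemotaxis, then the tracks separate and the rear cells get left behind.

Most likely, chemotaxis is pulling the front cells harder than adhesion can hold them. Cut the chemotaxis lambda to a half, then a quarter. If migration becomes too slow, use an intermediate value and lower the border-border and border-polar contact energies, keeping them well below twice the border-nurse energy.

Splitting halfway also suggests a steepening gradient, which accelerates the leaders. Start the cluster further along: if it promptly splits at the same location, try a linear gradient or saturating chemotaxis.

Also colour cells by type. If the stragglers are all one type, check its chemotaxis entry and adhesion, since passive polar cells must be carried along. If individual cells are tearing, lower lambda or add a connectivity constraint.

If intact cells still separate, link them with FocalPointPlasticity springs.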